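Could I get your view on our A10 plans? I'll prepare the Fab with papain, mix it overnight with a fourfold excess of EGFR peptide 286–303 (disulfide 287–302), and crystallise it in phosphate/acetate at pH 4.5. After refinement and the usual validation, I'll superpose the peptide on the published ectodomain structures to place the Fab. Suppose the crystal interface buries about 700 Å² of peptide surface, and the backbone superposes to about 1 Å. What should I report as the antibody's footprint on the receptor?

Superposition carries the Fab along with the peptide, so it works if the peptide keeps the shape it has in the receptor. A short peptide could refold, but yours is closed by its native disulfide, and a backbone match of about 1 Å says it has kept that shape. I'm comfortable transferring the contacts.

I'd report the footprint as the 287–302 disulfide loop in domain II, list the residues contacting the Fab, and give roughly 700 Å² buried on the antigen side, as measured in the peptide complex. Then show the placed Fab on each ectodomain structure, where any clashes will indicate what must move to expose that loop.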